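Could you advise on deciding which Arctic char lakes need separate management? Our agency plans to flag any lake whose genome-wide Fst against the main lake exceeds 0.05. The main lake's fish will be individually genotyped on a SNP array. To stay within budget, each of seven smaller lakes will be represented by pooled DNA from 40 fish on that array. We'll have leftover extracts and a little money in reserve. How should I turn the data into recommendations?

Spend the reserve first on individually typing the fish from one or two pools. In Atlantic salmon, pooling one side of a comparison adds roughly 0.01 to a genome-wide Fst near 0.06, even with probe correction. The size in char is unknown, but a similar excess could carry a lake over your threshold.

1. Choose lakes whose pooled estimates lie just above 0.05, and run their individual extracts on the array.
2. Calculate each lake's Fst from the pool and from the genotypes, keeping the SNPs, estimator and main lake sample the same.
3. Subtract the individual value from the pooled value.

If pooling gives no excess, apply your threshold to the estimates you have. If it does, use the gap to see which other recommendations are at risk. For example, a gap of 0.01 would leave a pooled reading of 0.056 unable to justify separate management.

Report the gap beside the pooled estimates and flag the lakes that clear 0.05 by much more than that amount. For the borderline lakes, base the recommendation on individual genotypes.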